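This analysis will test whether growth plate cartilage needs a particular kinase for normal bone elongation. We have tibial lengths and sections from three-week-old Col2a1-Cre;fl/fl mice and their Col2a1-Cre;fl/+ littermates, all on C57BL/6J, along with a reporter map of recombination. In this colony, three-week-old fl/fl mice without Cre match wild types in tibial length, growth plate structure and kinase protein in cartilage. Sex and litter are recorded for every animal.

Compare the two Cre-positive groups directly, modeling tibial length with genotype and sex as fixed effects and litter as a random effect. This contrast can mislead when loxP insertions disable a gene by themselves, because homozygotes then have a body-wide deficiency that mimics local deletion. Here, homozygotes lacking Cre have normal protein and anatomy in the relevant tissue, at the same age and on the same background. No further cohort is needed. We will report the difference with its confidence interval and interpret shortening as a requirement in the recombined lineage.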